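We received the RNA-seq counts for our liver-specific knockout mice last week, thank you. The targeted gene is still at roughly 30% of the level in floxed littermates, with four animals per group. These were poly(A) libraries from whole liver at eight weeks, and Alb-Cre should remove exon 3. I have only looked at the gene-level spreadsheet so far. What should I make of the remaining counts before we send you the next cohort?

A residual 30% is compatible with a complete hepatocyte knockout, but check exon 3 before sending the next cohort. There are three likely explanations, which can coexist.

1. Other liver cells still express the gene. Alb-Cre spares endothelial, Kupffer and stellate cells, so their transcripts retain exon 3. A liver single-cell atlas will show whether they could plausibly supply that much.
2. Hepatocytes make a transcript lacking exon 3, which gene-level counts still include. If the exon's coding length is divisible by three, a partly functional protein could remain.
3. Recombination is incomplete. This is less likely by eight weeks, but check individual counts and regenotype any outlier, since one mislabeled control among four knockouts would give about 25%.

The quickest test is to open the BAM files in IGV and compare Sashimi plots. Near-absent exon 3 coverage with junctions joining exons 2 and 4 confirms deletion. If exon 3 also remains near 30%, test purified hepatocytes by exon 3 qPCR, or stain sections with a validated antibody, to separate other cell types from incomplete deletion.

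If hepatocytes lack exon 3 and a western with a C-terminal antibody shows no shortened protein, go ahead. Save frozen and fixed liver from each new animal so that any follow-up needs no extra mice.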